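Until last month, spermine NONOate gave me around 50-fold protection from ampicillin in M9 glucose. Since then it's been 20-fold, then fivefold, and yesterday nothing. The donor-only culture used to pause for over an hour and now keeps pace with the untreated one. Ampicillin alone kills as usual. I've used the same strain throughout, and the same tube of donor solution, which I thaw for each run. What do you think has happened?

Your donor solution has almost certainly decomposed. Protection faded with successive thaws and the growth pause has gone too, while ampicillin still works. Spermine NONOate decays slowly even in alkali, and much faster if absorbed CO2 lowers the pH or the stock was made in water or buffer.

To confirm it, dilute the old stock to a nominal 100 µM in 10 mM NaOH and read it at 252 nm in a quartz cuvette. Intact donor should give roughly 0.8 over a 1 cm path, and I'd expect yours to be far lower.

For the next run:

- Dissolve fresh powder in ice-cold, freshly made 10 mM NaOH at 10 to 50 mM, and record its diluted absorbance as a baseline.
- Make it on the day if possible. Otherwise, freeze single-use aliquots at -80°C and check one before each experiment.
- Keep it on ice and add it straight to the culture, since release starts as soon as it meets neutral medium.
- Compare fresh donor, old donor and NaOH alone, each with and without ampicillin.

Fresh donor should restore the hour-long pause, so you'll know before the plates grow. If it doesn't, suspect damp or aged powder and open a new vial, then check the medium pH and starting cell density. Treat the declining runs as having unknown doses and repeat any you need.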